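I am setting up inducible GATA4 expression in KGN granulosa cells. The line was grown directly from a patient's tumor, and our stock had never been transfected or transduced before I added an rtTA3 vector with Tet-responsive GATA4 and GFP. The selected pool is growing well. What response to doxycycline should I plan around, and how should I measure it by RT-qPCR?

Plan around a low baseline and a rise of roughly 10-100-fold. That forecast breaks down in lines such as HGrC1, where tTA introduced during immortalization turns the promoter on without drug. Your cells came straight from a tumor and had no earlier engineering, so ordinary Tet-On expectations apply.

Harvest treated and untreated wells at 0, 24 and 48 hours. Subtract reference Ct from transgene Ct to get ΔCt, and report 2^(untreated ΔCt − treated ΔCt). Once those readings confirm low background, use the untreated wells as your uninduced controls.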